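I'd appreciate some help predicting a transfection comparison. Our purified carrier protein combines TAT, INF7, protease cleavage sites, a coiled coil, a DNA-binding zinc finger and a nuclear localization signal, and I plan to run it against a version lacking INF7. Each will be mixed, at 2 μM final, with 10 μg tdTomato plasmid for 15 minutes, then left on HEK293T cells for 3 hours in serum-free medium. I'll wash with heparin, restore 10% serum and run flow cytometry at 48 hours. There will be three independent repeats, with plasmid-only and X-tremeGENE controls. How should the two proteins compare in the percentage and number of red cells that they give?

Both proteins have the same means of binding DNA, entering cells and reaching the nucleus, so the comparison should turn mainly on endosomal escape. TAT promotes uptake well but leaves most cargo trapped in vesicles. INF7 becomes membrane-disrupting as its acidic residues are protonated in endosomes, which should let more plasmid escape before it is degraded.

One concern is that INF7 could damage cells during three hours without serum, raising the red percentage among survivors while lowering their number. However, INF7 has little lytic activity at neutral pH, and 2 μM for three hours is a modest exposure. To cancel even a threefold gain in percentage, it would have to reduce cell recovery by two thirds relative to the other protein. That is unlikely in properly buffered medium. HEK293T cells do detach easily during washes, so be gentle, and use counting beads or a measured volume, since a fixed number of cytometer events won't give you absolute numbers.

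The other concern is that INF7's negative charge could partly offset TAT, weakening DNA condensation or cell binding. That may reduce uptake somewhat, but the zinc finger and basic localization signal remain, and the loss would have to be severalfold to outweigh a useful improvement in escape. Extra uptake by the deletion protein would mostly add to the trapped pool. That pool cannot make cells red, because tdTomato has to be expressed first.

I'd expect the INF7-containing protein to give both a higher percentage and a higher number of red cells, with broadly similar total cell recovery. A severalfold advantage is a reasonable rough guess, though the design alone doesn't fix its size. The version lacking INF7 should be low but probably above plasmid alone, which should be near zero, and X-tremeGENE will probably give the highest percentage. Your comparison is sound as planned.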